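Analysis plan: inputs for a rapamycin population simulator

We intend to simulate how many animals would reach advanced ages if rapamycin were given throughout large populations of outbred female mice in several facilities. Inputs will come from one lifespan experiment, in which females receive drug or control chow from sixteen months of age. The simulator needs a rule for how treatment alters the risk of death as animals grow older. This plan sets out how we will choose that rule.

We will base the simulator on the overall survival benefit and treat its division between Gompertz slope and baseline as unsettled. In genetically diverse females, midlife rapamycin can almost double the fitted mortality doubling time and raise the baseline over threefold in one cohort, yet significantly alter neither in a cohort housed and fed differently. Hazard falls by roughly a quarter in both. Copying one fitted pair into every facility would build an unreplicated aging effect into all our projections.

First, we will estimate Kaplan–Meier curves and the Cox hazard ratio. That ratio averages over ages, so applying it uniformly will be declared as a modelling assumption.

Second, we will fit h(t) = A exp(bt) to each arm, with t = 0 at sixteen months and doubling time ln(2)/b. We will compare each line with its arm's log hazard in age bins.

Third, as a precaution, we will refit once with entry postponed until the first 5–10% of deaths have passed, and once with survivors censored at the age of 90–95% mortality. A poor fit or a changed interpretation will mean using survival curves and age-specific hazard ratios instead. Otherwise, we will list both parameters with intervals for the source cohort alone.

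Fourth, we will run a constant-ratio scenario and a scenario with a flatter slope and higher baseline, calibrated to the same overall benefit. The gap between their late-life projections will show how much depends on the choice.

Fifth, we will seek independent cohorts treated from the same age. We will estimate between-cohort differences in the drug's effects on b and log A, with confidence intervals, instead of matching significance verdicts. A pair of cohorts can show disagreement, but there is no established number that confirms a split.

A slowed-aging rule will become the default only for conditions in which it recurs. The first release will present both scenarios side by side.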